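A dim dye looks like proof that a polymer has stopped amyloid-beta from forming fibrils. Yet with one amphipol polymer, fibrils can be abundant while thioflavin T barely glows, possibly because the polymer coats the grooves where the dye sits.

My other reading concerns HIV's envelope protein. Cells can display plenty and hardly stain, because a sugar chain shields the spot that the antibody recognises. Antibodies aimed elsewhere reveal it. In both cases, poor access could pass for low abundance.

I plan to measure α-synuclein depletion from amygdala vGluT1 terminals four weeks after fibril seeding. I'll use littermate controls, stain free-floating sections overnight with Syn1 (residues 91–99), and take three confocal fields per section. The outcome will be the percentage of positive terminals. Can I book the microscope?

Not yet, since I too am trusting one site in groups whose protein is differently packaged, and a blocked site reads low. Syn1 is my dye, and aggregation may do the covering, because its epitope borders the fibril core. That would exaggerate depletion in seeded mice. I have no sugar or polymer to blame, and the mechanism is unproven, but I can still aim elsewhere.

I'll confirm with C-terminal Syn9027 (130–140) on an adjacent series from each mouse, with each threshold fixed from its own negative control. Percent intensity loss becomes my first outcome, because the antibodies roughly agree on that even when their positive counts diverge sharply. I'll report both, and flag loss seen only with Syn1 as possible masking.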